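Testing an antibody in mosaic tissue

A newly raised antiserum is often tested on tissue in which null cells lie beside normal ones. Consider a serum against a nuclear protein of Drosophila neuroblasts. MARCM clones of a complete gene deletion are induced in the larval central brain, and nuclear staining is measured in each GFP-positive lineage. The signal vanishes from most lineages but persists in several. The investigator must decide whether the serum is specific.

Most people would first blame cross-reactivity and purify the serum. However, central brain neuroblasts sometimes shut down an intact tub-GAL80 heritably, producing green lineages that remain heterozygous and ought to stain. Since the serum cannot vouch for itself, repeat the cross with a GAL4-independent marker distal to the FRT on the GAL80 arm. With the antiserum channel hidden, identify clones that have lost the marker, and judge specificity in those alone. Also count labeled lineages per lobe in matched, unshocked siblings to learn how much background the stock produces.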